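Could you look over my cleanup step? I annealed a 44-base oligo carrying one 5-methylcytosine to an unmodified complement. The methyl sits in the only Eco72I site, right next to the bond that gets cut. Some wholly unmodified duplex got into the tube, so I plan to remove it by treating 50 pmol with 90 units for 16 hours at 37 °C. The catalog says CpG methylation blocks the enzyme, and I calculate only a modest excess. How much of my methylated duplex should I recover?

Budget for losing about half before purification. Your duplex is hemimethylated, and your dose is 1.8 units per pmol. Over 16 hours, that destroys unmethylated DNA and leaves fully methylated DNA nearly untouched, but one methyl gives only partial protection, even beside the cleaved bond. Moving it to the other strand will not rescue you. Neither the catalog label nor your unit calculation predicts this response.

The estimate is rough, so run a pilot first.

1. Anneal your sequence with methyl groups on neither strand, the top only, the bottom only and both.
2. Digest all four at your planned dose, concentration and time. Confirm that the unmethylated duplex disappears and the fully methylated one survives.
3. Measure the cut fraction, h, of each hemimethylated duplex on a 20% polyacrylamide gel with 8 M urea. Run a native gel too, since the urea gel scores nicked strands as cut.
4. Multiply your hemimethylated input by 1 − h to predict what survives.

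If that loss is unacceptable, anneal a fresh batch from clean stocks. Any gentler digest needs its own calibration.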